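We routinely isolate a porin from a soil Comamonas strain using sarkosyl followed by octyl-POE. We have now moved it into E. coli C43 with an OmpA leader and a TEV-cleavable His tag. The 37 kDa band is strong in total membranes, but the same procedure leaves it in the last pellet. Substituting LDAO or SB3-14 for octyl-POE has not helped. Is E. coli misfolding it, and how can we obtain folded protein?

It may already be folded. Sarkosyl pretreatment can strand a porin made in E. coli even though the same procedure works in its own organism. Your SB3-14 might succeed on membranes that have never been washed with it.

This is not established for porins generally, so check on small aliquots. Extract with and without pretreatment, using 1% SB3-14 or 5% Elugent, and blot equivalent loads of all supernatants and pellets, wash included. Check TEV activity as well, because SB3-14 can abolish it. If omitting sarkosyl helps, proceed as follows.

1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Mix overnight at 4 °C.
2. Clarify for one hour at 100,000 × g, dilute the supernatant fourfold, and circulate it over nickel resin overnight in the cold.
3. Wash with 0.25% Elugent and 30 mM imidazole, then elute with 250 mM imidazole.
4. Digest with His-tagged TEV overnight at room temperature, dialysing to 10 mM imidazole, and collect the flow-through from a second nickel column.
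5. Run gel filtration in 0.45% (w/v) C8E4.

The columns take over the cleanup that sarkosyl provided. To assess folding, look for the expected oligomer and a mobility change on boiling.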